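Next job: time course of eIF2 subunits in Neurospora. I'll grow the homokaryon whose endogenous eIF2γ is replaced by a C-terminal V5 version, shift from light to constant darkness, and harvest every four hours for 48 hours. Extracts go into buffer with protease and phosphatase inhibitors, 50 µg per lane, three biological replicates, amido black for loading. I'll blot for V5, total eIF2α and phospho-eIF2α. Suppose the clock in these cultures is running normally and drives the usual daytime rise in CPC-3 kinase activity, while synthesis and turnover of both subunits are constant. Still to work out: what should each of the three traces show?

I'll start with what each antibody sees. V5 reports the amount of tagged eIF2γ, the total antibody reports eIF2α whether or not it is phosphorylated, and the phospho antibody reports only the form modified at the CPC-3 site. With constant synthesis and turnover, neither protein pool should cycle. Phosphorylation simply moves eIF2α between states within a fixed pool.

Could the tag distort that? eIF2γ is central to the complex and can help recruit the phosphatase, so a damaged version might shift phosphorylation. But it is essential, and this homokaryon grows with the tagged copy as its only source, which argues against a serious defect. To erase the rhythm, the tag would have to push phosphorylation close to its floor or ceiling all day. A small baseline shift is more plausible and would leave the pattern intact. Untagged samples at the expected peak and trough would show any such shift.

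Could anything else mimic the rhythm? Ageing cultures can run short of nutrients and activate CPC-3, but that would give an upward drift, and could hardly produce a fall followed by a second peak a cycle later. Without rhythmic phosphorylation, I would see a flat or drifting phospho trace, so 48 hours of sampling can tell these apart.

I therefore expect V5 and total eIF2α to be flat relative to amido black, while phospho-eIF2α and the phospho/total ratio oscillate with a period of about 22 hours. Transfer to darkness sets the clock to subjective dusk, so the peaks should fall in the subjective day, roughly 14 to 20 and 36 to 42 hours after transfer, with a trough around 24 to 30 hours. The first sample or two may still reflect the preceding light. Four-hour sampling will place the peaks only approximately, but should show the rhythm clearly against two steady protein levels.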